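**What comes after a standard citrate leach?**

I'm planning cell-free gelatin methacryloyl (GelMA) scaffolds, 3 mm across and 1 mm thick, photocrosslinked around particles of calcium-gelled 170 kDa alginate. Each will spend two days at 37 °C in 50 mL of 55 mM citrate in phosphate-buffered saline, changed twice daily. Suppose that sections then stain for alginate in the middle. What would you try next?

**Best answer**

Most people would worry about exhausting the citrate, but 50 mL is a vast excess for a disc that small.

Look instead at the route out, which runs through an unbroken matrix. A cleanup can remove only what reaches it, so sheltered material survives repeated rounds. In sputum RNA preparations, bacterial DNA gets past a DNA-removal column, probably because it is still packaged in intact bacteria.

For you, the packaging is GelMA. Citrate is small enough to enter and take the calcium, but the long chains it frees probably struggle to leave. You could keep refreshing the bath and wrongly decide that the particles won't dissolve.

I would reduce the chain length, since you can't break your scaffold open. Even dissolved, 170 kDa alginate can stay in GelMA for two days, whereas about 16 kDa can clear at your thickness. Stir it at 20 mg/mL, covered, at 80 °C for three days. Dialyze at 3.5 kDa, as 12–14 kDa tubing risks losing the product, then freeze-dry and remake the particles. Keep your 48-hour leach. This hasn't held up uniformly between labs, so compare fluorescein-labeled short and original alginate, imaging the centers before and after. If the short chains persist, extend the leach and check their size by gel permeation chromatography.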